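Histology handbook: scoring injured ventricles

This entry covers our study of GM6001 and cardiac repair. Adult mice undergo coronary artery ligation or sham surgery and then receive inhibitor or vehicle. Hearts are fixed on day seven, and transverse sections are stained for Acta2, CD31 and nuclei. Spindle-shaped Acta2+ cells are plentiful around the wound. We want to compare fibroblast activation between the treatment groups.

Acta2 counts mislead in resected adult zebrafish hearts, where fibroblasts induce postnb and fn1a/b without detectably inducing acta2, and where the extra Acta2+ cells under GM6001 lack a col1a2 reporter. Even "myofibroblast-like" is unjustified there. These hearts come from adult mice, whose fibroblasts do induce Acta2 after injury, so score them in the usual way.

1. Code the slides before imaging. Deciding whether a faint cell is positive takes judgement, and knowing the treatment can bias that decision.
2. Check arterial smooth muscle and a section processed without primary antibody. The first shows that the stain worked, and the second reveals background, which can be high in dead muscle.
3. Sample infarct, border and remote regions at matched levels of each heart. Activation varies sharply with position, so uneven sampling can imitate a drug effect.
4. Keep exposure and thresholds constant, and include every group in each staining batch. This stops technical differences from being attributed to treatment.
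5. Exclude Acta2+ cells in the walls of CD31-lined vessels. Smooth muscle and some pericytes express Acta2 regardless of fibroblast activation.
6. Count the remaining nucleated Acta2+ cells and divide by the tissue area examined. Using a density allows for differences in how much tissue was sampled.
7. Average the fields within each region to give one value per mouse. The animal received the treatment, so it is the unit of replication.
8. Compare inhibitor with vehicle, using sham hearts as the baseline, and give the difference with a confidence interval. This shows both the size of the effect and its uncertainty.
9. Report the result as myofibroblast density, an accepted measure of fibroblast activation in this tissue. If scar size also matters, stain adjacent sections with picrosirius red, because cell counts do not measure deposited collagen.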